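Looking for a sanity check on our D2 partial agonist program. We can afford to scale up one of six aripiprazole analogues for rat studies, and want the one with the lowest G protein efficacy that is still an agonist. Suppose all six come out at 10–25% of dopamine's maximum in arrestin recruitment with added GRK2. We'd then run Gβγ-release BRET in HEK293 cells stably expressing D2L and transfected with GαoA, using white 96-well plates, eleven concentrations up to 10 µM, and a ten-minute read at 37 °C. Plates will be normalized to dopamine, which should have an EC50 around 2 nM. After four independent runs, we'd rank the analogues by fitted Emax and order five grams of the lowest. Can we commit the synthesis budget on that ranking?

Let's begin with the compound in the well. Aripiprazole analogues tend to be greasy and may stick to plastic, but that mainly shifts potency, and 10 µM should still saturate a typical one. Slow binding also matters little at the top concentrations after ten minutes at 37 °C. So we can probably fill the receptors.

What does an occupied receptor do next? Arrestin recruitment is roughly one for one, so 10 to 25% suggests partial agonism, although it doesn't tell us G protein efficacy. In the BRET assay, each receptor activates many G proteins, and D2 couples especially well to Go. Once the sensor pool is fully dissociated, extra efficacy produces no extra signal.

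Are we near that limit? Dopamine's expected EC50 is 2 nM, whereas its affinity in intact cells is typically hundreds of nanomolar or weaker. If we assume 200 nM, about 1% occupancy gives half the maximal response. In a simple operational model, any ligand with a tenth of dopamine's efficacy would then reach about 91% of the system's maximum, and one with a quarter would reach about 96%. We aren't predicting those values for our analogues, but they show how a large efficacy difference can shrink to the size of plate noise. Labs' results are mixed on whether weak agonists really get this close to dopamine's maximum with GαoA.

Could the analysis recover it? Normalizing to dopamine only rescales the ceiling, and four runs are unlikely to separate such close plateaus. Fitted EC50 won't rescue us, because it mixes efficacy with affinity. A very weak analogue might still stand out, but otherwise we risk buying five grams of whichever read low by chance.

We can be fairly sure this design is too insensitive to carry the budget. We should first reduce the receptor reserve, by lowering D2L expression until an aripiprazole control plateaus at around half of dopamine's maximum or less. Then we rank the six and order the lowest that remains reproducibly above vehicle.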